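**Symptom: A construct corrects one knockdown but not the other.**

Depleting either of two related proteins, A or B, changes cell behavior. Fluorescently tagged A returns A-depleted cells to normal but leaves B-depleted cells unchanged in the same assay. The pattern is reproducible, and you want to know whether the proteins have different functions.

**Action:** Retest with untagged A before declaring distinct functions. A tag can spare enough function for self-rescue while preventing replacement of a paralog, though how commonly is unknown.

Express knockdown-resistant, untagged A or B in both knockdowns, using a separate fluorescent marker. Include the fusion, empty vector and undepleted controls, and compare expression by immunoblot.

If untagged A corrects B depletion, it can substitute at that dose for that readout. Infer a B-specific role only if B rescues and untagged A fails despite sufficient expression and successful self-rescue.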